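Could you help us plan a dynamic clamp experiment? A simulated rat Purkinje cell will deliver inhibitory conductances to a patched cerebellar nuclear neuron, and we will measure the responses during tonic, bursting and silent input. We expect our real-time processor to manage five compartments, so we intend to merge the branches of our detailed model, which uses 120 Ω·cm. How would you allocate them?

Reserve one compartment for a long, thin, active cable between the soma and three merged dendritic cylinders, and refit potassium accumulation with it. Merging alone shortens the tree and removes tonic firing, even with extra load, so your patched neuron would never receive one of your three inputs.

Size each cylinder with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. Give the cable dendritic properties, using smooth-dendrite capacitance there and next door, and spiny values farther out. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, the full dendritic area over the reduced area including the cable.

A cable 400 µm long and 3 µm wide is the starting point for 250 Ω·cm, so retune at your 120 against every mode, updating C. Extend it to recover tonic firing. Explore both directions for lost bursts, which in neocortical pyramidal models can mean too much or too little length. Then match tonic duration, first trying the accumulation coefficient divided by C.

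Compare pump block and synaptic responses with the detailed model offline, then load this version onto the rig.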